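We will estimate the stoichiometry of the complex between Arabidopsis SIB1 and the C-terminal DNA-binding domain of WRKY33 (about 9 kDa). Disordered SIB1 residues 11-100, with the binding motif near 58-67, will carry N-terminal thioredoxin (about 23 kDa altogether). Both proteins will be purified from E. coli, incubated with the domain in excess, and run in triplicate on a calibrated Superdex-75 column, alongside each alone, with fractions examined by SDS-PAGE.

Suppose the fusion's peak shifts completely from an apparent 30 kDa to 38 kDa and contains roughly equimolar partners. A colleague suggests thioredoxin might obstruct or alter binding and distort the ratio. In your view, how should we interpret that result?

The result supports a 1:1 complex. The apparent gain of 8 kDa is close to the mass of one 9 kDa WRKY33 domain, and the roughly equimolar bands agree with that. The fusion's apparent 30 kDa is expected for a 23 kDa monomer with a long disordered segment. A 2:2 complex would weigh about 64 kDa and elute considerably earlier.

For thioredoxin to distort the ratio, it would have to block a binding site or supply one of its own. It is a compact, monomeric protein separated from the motif by nearly 50 disordered residues, which leaves ample room for a small domain to bind. Obstruction would tend to leave unshifted fusion or a trailing peak, whereas all of the fusion shifts. There is also only one known motif, with nothing to suggest a second site hidden by the tag, and the gel shows no extra WRKY33 despite its being in excess.

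We can report that one SIB1 fragment binds one WRKY33 C-terminal domain, without needing to remove the thioredoxin.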